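Dear student,

A yeast geneticist would naturally assume that a few neighbouring markers showing just one parent's version mean that the other has been lost. But short runs can be false, probably through genotyping mistakes, and they inflate the tally of these rare losses.

A cancer researcher might equally trust a rare mitochondrial variant supported by a hundred reads. Yet systematic artifacts of unknown origin can have that much support, and they raise the apparent mutation burden. Both researchers inspect so much unchanged material that infrequent misreadings matter.

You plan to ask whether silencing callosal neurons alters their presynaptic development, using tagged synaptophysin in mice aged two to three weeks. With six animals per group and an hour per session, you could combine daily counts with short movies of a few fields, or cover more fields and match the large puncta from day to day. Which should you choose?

The second option assumes that whatever fails to match has appeared or vanished, so misreadings become findings. Your persisting puncta are the unchanged DNA, and each relocation is a miscall that adds one gain and one loss. If silencing alters mobility, you might report altered synapse replacement.

Choose the first option. Both sequencing problems can be curbed with cutoffs, but your size cutoff leaves the cause in place. Even large developing puncta move, split and merge within minutes, so daily matching overestimates turnover, probably most in the younger mice. Calculate net density change from fixed volumes each day, and follow individuals only through stacks taken every 30 seconds for up to 30 minutes.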